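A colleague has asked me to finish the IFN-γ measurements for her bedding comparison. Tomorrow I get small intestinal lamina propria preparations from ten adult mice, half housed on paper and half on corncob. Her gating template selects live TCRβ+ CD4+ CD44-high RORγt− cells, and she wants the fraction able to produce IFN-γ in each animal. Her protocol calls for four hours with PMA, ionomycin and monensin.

Seeing gut tissue and IFN-γ together makes me pause over the stimulus. RORγt+ γδ T cells from this same tissue look like nonproducers with PMA/ionomycin alone. For those, I would prime with IL-23 for three hours, since IL-12 leaves some of the IL-17A/IFN-γ double producers undetected.

Her template, though, selects αβ CD4 cells that are antigen-experienced and lack RORγt. The producers in that gate are ordinary Th1-type cells, which respond well to direct restimulation. I have no reason to add a priming step, and doing so would change the conditions she asked me to measure.

I'll follow her protocol as written. Each preparation gets a stimulated well and a monensin-only well for four hours at 37°C, with both bedding groups on the same plate. Afterward I'll wash, stain for viability and surface markers, fix, permeabilize and stain for RORγt and IFN-γ. PMA can lower surface CD4, so I'll check that the gate still fits. She will get one background-subtracted percentage per mouse, with the stimulus noted.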